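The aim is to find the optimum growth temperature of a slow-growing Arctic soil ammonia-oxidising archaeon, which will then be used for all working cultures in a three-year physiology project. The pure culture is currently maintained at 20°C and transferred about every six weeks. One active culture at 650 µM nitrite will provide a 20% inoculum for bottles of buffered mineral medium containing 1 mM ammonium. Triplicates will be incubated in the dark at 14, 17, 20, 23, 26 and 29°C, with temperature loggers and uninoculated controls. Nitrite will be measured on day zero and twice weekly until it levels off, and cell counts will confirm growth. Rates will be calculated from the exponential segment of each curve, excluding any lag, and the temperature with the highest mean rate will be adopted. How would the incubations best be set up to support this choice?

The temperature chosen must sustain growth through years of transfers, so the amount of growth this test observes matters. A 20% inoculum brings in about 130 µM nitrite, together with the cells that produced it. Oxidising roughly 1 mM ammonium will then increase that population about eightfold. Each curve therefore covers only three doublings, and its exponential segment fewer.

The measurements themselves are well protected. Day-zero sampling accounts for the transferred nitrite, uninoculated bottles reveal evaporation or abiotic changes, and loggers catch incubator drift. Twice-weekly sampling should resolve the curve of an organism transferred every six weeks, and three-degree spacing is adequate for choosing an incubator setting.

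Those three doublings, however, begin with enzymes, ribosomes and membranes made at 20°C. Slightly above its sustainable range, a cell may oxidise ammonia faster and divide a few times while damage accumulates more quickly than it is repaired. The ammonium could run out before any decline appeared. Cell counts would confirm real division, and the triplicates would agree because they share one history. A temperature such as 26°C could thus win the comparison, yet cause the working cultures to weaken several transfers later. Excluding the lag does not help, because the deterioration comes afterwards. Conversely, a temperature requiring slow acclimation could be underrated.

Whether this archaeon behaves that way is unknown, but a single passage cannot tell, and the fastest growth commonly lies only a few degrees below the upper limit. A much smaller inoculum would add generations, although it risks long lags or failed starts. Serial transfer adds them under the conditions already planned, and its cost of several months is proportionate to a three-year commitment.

The number of generations gained is set by the dilution. A culture started with a 20% inoculum and transferred again at the same nitrite concentration grows fivefold, which is about 2.3 doublings. Three such passages give about seven doublings and reduce the original cell material to less than 1% of the total, so three is a reasonable minimum.

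The incubations should therefore start in triplicate at all six temperatures, with each growing bottle carried through at least three successive passages at its own temperature. Every transfer should use a 20% inoculum taken at about 650 µM nitrite, and the parent bottle should be followed until nitrite levels off. Rates can then be plotted against passage number, with the 20°C series as the reference. A temperature at which rate or final nitrite keeps falling should be rejected however fast it began, and an unclear trend calls for another passage.

The temperature adopted should be the fastest whose rate remains steady from passage to passage, with the stock kept at 20°C until that is known.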